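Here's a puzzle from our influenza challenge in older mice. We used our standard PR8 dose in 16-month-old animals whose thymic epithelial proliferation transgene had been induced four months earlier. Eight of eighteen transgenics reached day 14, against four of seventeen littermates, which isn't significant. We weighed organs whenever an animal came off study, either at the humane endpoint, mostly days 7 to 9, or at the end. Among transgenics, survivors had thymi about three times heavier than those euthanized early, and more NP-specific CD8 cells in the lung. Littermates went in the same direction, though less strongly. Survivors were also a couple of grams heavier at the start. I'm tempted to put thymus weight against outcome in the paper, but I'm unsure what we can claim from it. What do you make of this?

Most of that threefold difference probably reflects when and why the mice came off study. PR8 causes severe, reversible thymic atrophy, so you compared very sick animals near the low point with survivors that had another five to seven days to recover. You'd expect this pattern even if the thymus contributed nothing to survival, and transgenics may show it more strongly because they regrow faster.

The lung counts have the same problem, since NP-specific CD8 cells are still accumulating at days 7 to 9, especially in old mice. Starting weight could also contribute, because heavier mice may have more reserve, or be disproportionately male if you used both sexes.

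I wouldn't present thymus weight as predicting outcome. Report survival as 44% versus 24%, with Kaplan-Meier curves and a hazard ratio with its confidence interval, and call it inconclusive. Check that starting weights were balanced between genotypes, treating any adjustment as exploratory. Thymus weights can go in the supplement, plotted by collection day and genotype, with the confounding stated.

For the next round, I'd do the following, in this order:

1. Harvest both genotypes on preassigned days, using six to eight mice per group, uninfected and at day 6 or 7, before most losses. Measure thymic cellularity, naive T cells, lung virus and NP-specific cells, accepting that the last will still be low.

2. Take a predictor before infection in any survival cohort. Ultrasound or MRI gives thymus size, and blood naive CD8 counts are a cheaper, indirect fallback. Relate this to survival within genotype, accounting for sex and starting weight. If your transgene is Myc, only a minority may regrow despite good induction, diluting any benefit. Other transgenes may behave differently, but if your scans show that split, induce extra mice and define enlarged and unenlarged groups before challenge, reporting them alongside the genotype comparison.

3. Power a survival repeat properly if that claim is essential. A difference this size needs roughly 80 to 90 mice per group for 80% power, so viral load or weight loss may be a more practical primary endpoint.

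If you have stored prechallenge blood cells or baseline flow data, look there first, since those measurements escape the timing problem.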